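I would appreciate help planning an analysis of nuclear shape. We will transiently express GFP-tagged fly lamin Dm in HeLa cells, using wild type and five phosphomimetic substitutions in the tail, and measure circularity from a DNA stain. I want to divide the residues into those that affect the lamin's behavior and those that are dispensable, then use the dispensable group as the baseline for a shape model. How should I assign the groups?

Establish localization before assigning any baseline. A round nucleus with a fluorescent rim does not show that a residue is dispensable. In human cells, the CaaX farnesylation motif conceals much of the defect of one fly lamin phosphomimetic adjoining the nuclear localization signal. It is mainly nuclear when intact and largely cytoplasmic with the motif disabled, whereas wild type remains able to reach the nucleus.

Make all six proteins with and without functional CaaX, and use one HeLa line. At 24 and 48 hours, score rims and distribution in about 200 cells each. Assign a cell to the nuclear or cytoplasmic class when that compartment has at least 75% of the signal, and otherwise to the mixed class.

Compare localization and circularity with the corresponding wild type at similar expression, because disabling CaaX itself reduces rim targeting. Where the localization gap appears or widens greatly without CaaX, report masking and model both forms. Elsewhere, model the intact form. Build your baseline from wild type and only those mutants that match it in both backgrounds.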